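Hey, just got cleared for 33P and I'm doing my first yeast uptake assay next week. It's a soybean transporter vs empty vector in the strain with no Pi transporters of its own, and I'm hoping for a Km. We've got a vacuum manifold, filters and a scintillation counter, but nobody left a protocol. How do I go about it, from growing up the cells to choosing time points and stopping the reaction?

Run a time course first, then measure Km within the linear range.

1. Grow both strains selectively to mid-log (on galactose if GAL1-PHO84 sustains them, or on glucose with 1 mM glycerol-3-phosphate, a phosphorus source even the empty vector strain can use). Wash and starve for four hours in glucose medium with no phosphorus source.
2. Resuspend at OD600 5 in 25 mM MES, pH 5.5, with 2% glucose, at 30°C.
3. Add phosphate containing about 0.5 µCi 33P per 200 µl sample. Try 0.5, 1, 2, 5 and 10 minutes.
4. Stop with 4 ml ice-cold 100 mM unlabelled phosphate, filter immediately and wash three times. Presoaking filters in phosphate lowers background.
5. Test eight concentrations from 2 µM to 2 mM in triplicate, consuming under 10% of the label.
6. Count filters, zero-time blanks and each mix for specific activity. Subtract empty vector rates and fit the Michaelis-Menten equation.

Rehearse without isotope first.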